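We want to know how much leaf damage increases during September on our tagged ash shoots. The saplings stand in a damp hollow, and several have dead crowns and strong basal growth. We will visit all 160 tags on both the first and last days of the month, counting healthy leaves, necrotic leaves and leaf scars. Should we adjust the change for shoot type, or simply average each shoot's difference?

Leaf fall is the obvious worry, but your scar counts will keep shed leaves in the record.

The basal growth made me pause, because a survey can manufacture a trend when its membership shifts toward an unusual subgroup. Very vigorous ash sprouts with over 20 leaves can show much less necrosis than ordinary shoots, so recruiting them between visits could make deteriorating trees seem to improve.

That requires the sample to change, however, and yours consists of the same 160 shoots on both days. Any sprout present at the end was there at the start.

Take the simple route. Calculate each shoot's change in the proportion of leaves necrotic or shed, and report the mean, allowing as usual for shoots sharing a tree.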